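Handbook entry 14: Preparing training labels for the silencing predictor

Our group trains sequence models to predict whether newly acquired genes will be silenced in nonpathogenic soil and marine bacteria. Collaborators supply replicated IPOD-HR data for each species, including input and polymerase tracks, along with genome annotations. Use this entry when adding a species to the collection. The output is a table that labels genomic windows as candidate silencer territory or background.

1. Call domains on both original and negated scores, with separately computed thresholds. Silencer-bound DNA can be depleted from the interphase and would otherwise be labeled background.
2. Require negative domains to be quiet and depleted against input before polymerase subtraction, because subtracting can hollow out active genes.
3. Keep the classes distinct, because their contents differ. In Vibrio cholerae, negative domains are AT-rich, often acquired and overlap H-NS, while positive domains skew GC-rich and metabolic.
4. Assign provisional labels using each species' known silenced islands, because the sign varies. Confirmation requires binding or deletion data.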